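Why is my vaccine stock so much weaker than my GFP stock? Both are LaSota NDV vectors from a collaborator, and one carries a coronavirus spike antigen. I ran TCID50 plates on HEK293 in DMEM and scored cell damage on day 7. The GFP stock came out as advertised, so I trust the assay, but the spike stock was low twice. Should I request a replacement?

Best answer: Your stock may be fine. A good GFP result validates the assay only for that construct. On HEK293, a spike vector can cause nothing more than lone rounded cells, so you call infected wells negative.

Repeat it on adherent Vero cells in serum-free VP-SFM with 1 µg/mL TPCK-trypsin. On days 4 and 7, look for clumps of rounded cells or a disrupted sheet, compared with trypsin-treated mocks. Skip DF-1, which may show no effect. Few constructs have been compared, so run HEK293 alongside to see how much you were missing.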